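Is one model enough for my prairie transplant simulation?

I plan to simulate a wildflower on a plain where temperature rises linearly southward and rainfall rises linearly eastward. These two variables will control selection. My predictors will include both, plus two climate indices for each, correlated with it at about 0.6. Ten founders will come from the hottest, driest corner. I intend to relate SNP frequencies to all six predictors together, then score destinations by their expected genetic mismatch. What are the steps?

Yes, one model is enough, and the score you want is geometric genomic offset.

Joint fitting runs into trouble in mountain-like or patchy simulations when the real drivers are mixed with correlated proxies. There, estimating each variable's effects on its own predicts establishment better. You do have proxies, but your drivers change along straight gradients, the correlations are comfortably below 0.8, and your source sits at an environmental extreme. In simulations with those features, the joint fit predicts well and outperforms Euclidean environmental distance.

You can proceed as follows.

1. Filter the SNPs to those with minor allele frequency greater than 1%, and store their frequencies in Y, one row per population. Keep everything that passes, since restricting the analysis to outliers has no consistent payoff.
2. Center and scale the six predictors to form X. Keep the scaling values for the destinations.
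3. Inspect a principal component analysis of the genetic data to select the number of latent factors, K.
4. In R's LEA package, run `B <- lfmm2(Y, X, K=K, effect.sizes=TRUE)@B`. The matrix will have six columns and L rows, where L is your SNP count.
5. Put the source and every destination on the scale used for X. For each destination, take the six differences from the source as the vector d.
6. Calculate dᵀBᵀBd/L using `sum((B %*% d)^2) / nrow(B)`. This is the mean squared allele frequency difference that the fitted environmental effects predict.
7. Sort the destinations in ascending order, so those with the best predicted establishment come first.

Your choice of founders suits this analysis. A source from the middle of the gradients would give poorer predictions, and groups of a hundred would establish almost anywhere. Keep the corner source and the ten founders, fit all six predictors together, and transplant to the sites at the top of your list.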